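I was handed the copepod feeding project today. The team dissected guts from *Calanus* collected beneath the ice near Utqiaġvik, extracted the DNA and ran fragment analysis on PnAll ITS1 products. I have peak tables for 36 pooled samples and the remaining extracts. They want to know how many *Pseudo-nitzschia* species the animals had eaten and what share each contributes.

These peaks arise when the primers copy any matching DNA in a gut and the instrument sorts the products by length. Nothing in that process guarantees the genus. PnAll perfectly matches *Fragilariopsis oceanica*, which is common around sea ice and could easily have been eaten. Its 190 bp product would look like one more *Pseudo-nitzschia* in the diet and dilute all the real ones.

So I need identities before totals. I will calibrate sizes with sequenced products and sort the peaks into confirmed *Pseudo-nitzschia*, *F. oceanica* and unassigned. I cannot call that last group "*Pseudo-nitzschia* sp.", since other polar genera may amplify too.

I will count confirmed species and divide each one's signal by their combined signal. A pool with only 190 bp gets zero richness and undefined proportions. The other two groups get their own columns as shares of total signal.

Then I will recalculate with the unassigned peaks included and sequence any that change the dietary picture. I must describe the shares as amplified ITS1 copies, because I have no validation against cells eaten.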